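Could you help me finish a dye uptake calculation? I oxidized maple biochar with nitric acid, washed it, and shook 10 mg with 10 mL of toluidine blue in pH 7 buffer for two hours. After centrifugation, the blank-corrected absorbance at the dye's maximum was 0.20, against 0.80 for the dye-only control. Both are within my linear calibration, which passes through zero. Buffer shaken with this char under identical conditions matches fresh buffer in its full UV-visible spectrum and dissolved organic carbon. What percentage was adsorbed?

You can use the ordinary calculation. These readings become misleading when strongly oxidized char sheds soluble brown material, which appears to bind the remaining dye and shift its band in a way that a blank cannot correct. Your char adds neither absorbance nor detectable organic carbon to the buffer under assay conditions, so that cause is absent.

Since absorbance is proportional to concentration here, put the control and residual readings directly into 100 × (C0 − Cf)/C0. This gives 100 × (0.80 − 0.20)/0.80, or 75% adsorbed. Report it with the dose, starting concentration, pH and contact time.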